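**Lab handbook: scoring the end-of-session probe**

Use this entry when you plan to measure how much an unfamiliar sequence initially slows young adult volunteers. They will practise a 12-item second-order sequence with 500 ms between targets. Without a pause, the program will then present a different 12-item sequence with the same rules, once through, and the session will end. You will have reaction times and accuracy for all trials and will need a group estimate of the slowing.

1. Confirm the probe's length. Averaging can hide initial disruption when a new sequence repeats and people recover, or when a still-recovering return block enters the baseline. This probe has one pass and no return block, so neither applies.
2. Subtract each volunteer's median correct reaction time in the last practice block from their probe median. The probe already contains only the earliest trials, leaving no later repetitions to separate.
3. Average these differences and give a confidence interval, because twelve trials make individual scores noisy. Report this ordinary contrast as the result.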